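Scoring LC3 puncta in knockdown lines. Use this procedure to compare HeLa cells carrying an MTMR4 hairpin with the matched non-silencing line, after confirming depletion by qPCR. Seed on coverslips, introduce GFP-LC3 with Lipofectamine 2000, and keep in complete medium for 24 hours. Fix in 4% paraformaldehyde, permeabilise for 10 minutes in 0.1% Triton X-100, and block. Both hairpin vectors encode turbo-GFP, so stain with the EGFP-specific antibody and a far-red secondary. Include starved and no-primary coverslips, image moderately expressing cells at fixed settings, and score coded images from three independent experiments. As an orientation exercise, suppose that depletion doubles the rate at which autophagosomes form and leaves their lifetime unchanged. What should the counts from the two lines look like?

LC3 is conjugated to autophagosome membranes, so each labelled structure appears as a spot until it is turned over. At steady state, the number of spots equals the formation rate multiplied by their visible lifetime. The EGFP-specific antibody and far-red channel separate the reporter from turbo-GFP.

Overexpressed GFP-LC3 can aggregate, and staining can add specks. To mimic an increase, however, these would have to favour the knockdown line. Both lines share the same transfection and staining, only moderate expressers are scored, and the no-primary coverslips reveal secondary antibody specks. Any remaining shared background would only pull the ratio somewhat towards one.

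**Expected result.** The knockdown line should show about twice as many puncta per cell as the non-silencing line. For illustration, a control mean of 5 would become roughly 10. Individual cells will vary widely and the distributions will overlap, so compare the means from each of the three experiments. Starved coverslips should show a clear rise over fed controls, and no-primary coverslips should be essentially blank in far-red.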